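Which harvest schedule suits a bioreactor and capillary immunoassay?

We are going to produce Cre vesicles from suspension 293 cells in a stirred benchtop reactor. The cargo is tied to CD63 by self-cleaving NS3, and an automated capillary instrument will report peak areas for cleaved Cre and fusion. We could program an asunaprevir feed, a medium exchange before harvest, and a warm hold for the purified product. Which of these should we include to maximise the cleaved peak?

Start with none of them. An inhibitor feed followed by a warm hold looks like neat process control, but Cre vesicles made by suspension 293 cells under asunaprevir carry almost entirely tethered cargo. Made without it, they yield cleaved Cre and some fusion. Holding either product at 22 or 37°C for up to 72 hours releases no appreciable extra. Whether withdrawing the drug before harvest helps is not established, so don't build the run around the medium exchange.

Transfect in serum-free medium without drug, harvest at 48 hours, and purify at 4°C. Use the product fresh or store it at −80°C.

On western blots, cleaved Cre runs near 38 kDa and the fusion near 100 kDa. Apparent sizes can shift in capillaries, so identify the fusion peak using a small culture given 3 µM asunaprevir.

To confirm the choice for your process, run equal amounts of vesicles made with and without drug, before and after warming. Unless a treatment gives a larger cleaved peak than the drug-free, unwarmed sample, leave the feed and the hold out of the program.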